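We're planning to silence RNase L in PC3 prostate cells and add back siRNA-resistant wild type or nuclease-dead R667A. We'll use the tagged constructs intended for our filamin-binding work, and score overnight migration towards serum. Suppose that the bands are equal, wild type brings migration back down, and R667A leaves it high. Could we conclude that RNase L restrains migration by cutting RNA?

Most reviewers would ask about off-target silencing, but rescue by wild type would answer that.

My concern is that one engineered change is being equated with one lost ability. The same residues often serve several purposes, so edits have side effects. Yeast researchers strip lysines from GFP to spare it from degradation, only to get less protein, possibly through misfolding.

Your blot would catch that sort of side effect, but it would miss a change in shape or partner binding. If R667A has such a defect, which remains a proposal, you would be crediting its consequences to RNA cleavage.

You could report only that R667A doesn't rescue and that dependence on catalysis is unresolved. Indeed Y312A, which is inactive because it binds the activator 2-5A poorly, suppresses migration normally. Include it at matched levels, so that the enzyme is disabled through two different domains. The evidence for migration rests on that one mutant, and its catalytic site is intact, so check ribosomal RNA cleavage after 2-5A transfection in your own cells. If it is inactive and still rescues, give that more weight than R667A's failure.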